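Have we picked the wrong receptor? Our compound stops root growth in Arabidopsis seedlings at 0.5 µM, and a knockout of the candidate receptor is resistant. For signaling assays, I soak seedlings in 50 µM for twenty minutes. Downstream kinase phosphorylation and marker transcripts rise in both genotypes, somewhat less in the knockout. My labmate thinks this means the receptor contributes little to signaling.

Growth resistance and acute signaling are separable, and a compound in large excess may enter a pathway without its usual receptor. Your soak uses about a hundred times the concentration that stops roots growing, so it could understate the receptor's role. Estimate the concentration giving 90% growth inhibition in wild type, then treat both genotypes with vehicle and 1, 10 and 100 times that amount. Look at the lowest doses that clearly activate wild type. If the knockout stays at its own baseline there, signaling needs the receptor over that range. Only the series can show whether your compound behaves this way.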